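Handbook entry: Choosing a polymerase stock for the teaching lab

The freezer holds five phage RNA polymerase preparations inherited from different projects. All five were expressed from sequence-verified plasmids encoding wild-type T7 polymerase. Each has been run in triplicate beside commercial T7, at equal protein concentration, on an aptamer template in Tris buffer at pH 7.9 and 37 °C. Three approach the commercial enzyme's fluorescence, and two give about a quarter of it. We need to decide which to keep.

A low signal in this buffer can mislead when the enzyme is an uncharacterized polymerase from another phage. Some of those peak near pH 6.5 and look roughly two to six times weaker under T7 conditions, so they need an acidic reaction before anyone discards them. These tubes all contain T7 itself. The buffer suits it, and identical enzymes share one pH preference, so the usual comparison stands.

1. Subtract the no-enzyme blank from every reading, because background makes weak stocks look better than they are.
2. Divide each mean by the commercial enzyme's corrected mean. Since protein input was equal, this ratio measures the relative activity of the preparation.
3. Check that the replicates agree, so that one pipetting error does not condemn a tube.
4. Transcribe the class template with the three strong stocks, quantify the purified RNA, and run a denaturing gel. Fluorescence alone cannot show whether the product is intact.
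5. Keep the stocks that give plenty of full-length RNA, and retire the two weak ones. No pH series is needed.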